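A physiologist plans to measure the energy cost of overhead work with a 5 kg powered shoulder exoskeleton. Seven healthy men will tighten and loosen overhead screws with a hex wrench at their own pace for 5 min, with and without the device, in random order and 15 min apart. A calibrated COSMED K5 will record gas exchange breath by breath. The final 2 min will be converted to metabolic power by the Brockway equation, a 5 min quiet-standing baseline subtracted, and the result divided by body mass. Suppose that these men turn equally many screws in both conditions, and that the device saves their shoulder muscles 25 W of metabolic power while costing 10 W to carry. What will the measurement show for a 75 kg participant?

I'm applying a method best established for sustained activity such as walking, where metabolism is aerobic and gas exchange is steady. Does overhead screwing share those properties?

I first wonder whether oxygen uptake settles by three minutes. With a time constant of roughly 30–60 seconds, the final two minutes should capture at least 95% of the response. That shortfall would trim the difference by less than 1 W.

Raised arms also involve static contraction, which can restrict blood flow and hide some cost as anaerobic metabolism. But 15 of the 25 W saved would have to go unseen to erase the benefit. With a light wrench, shifting posture and a self-chosen pace sustained for five minutes, I expect the work to be mostly aerobic and that loss to be small.

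I therefore expect a net saving of about 25 − 10 = 15 W, so the measurement should read about 0.20 W/kg lower with the device. This assumes a common baseline taken without the device, which cancels in the comparison. The saving corresponds to roughly 45 mL of oxygen per minute, small enough that one man's reading will scatter noticeably around that value.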